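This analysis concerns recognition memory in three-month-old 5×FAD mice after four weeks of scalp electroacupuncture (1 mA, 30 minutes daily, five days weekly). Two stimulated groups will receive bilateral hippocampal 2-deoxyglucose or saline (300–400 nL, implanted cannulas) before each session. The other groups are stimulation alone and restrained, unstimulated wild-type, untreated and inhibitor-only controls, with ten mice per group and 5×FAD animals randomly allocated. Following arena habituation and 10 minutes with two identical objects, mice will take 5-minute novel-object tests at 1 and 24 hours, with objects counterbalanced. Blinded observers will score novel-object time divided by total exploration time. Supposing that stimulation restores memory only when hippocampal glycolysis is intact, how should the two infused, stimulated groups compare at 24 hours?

Your comparison depends first on whether the inhibitor acts where and when stimulation does. A 300–400 nL bolus is only a few percent of a hippocampus of roughly 10–15 µL, but a small sugar diffuses about a millimetre in tens of minutes, so it should reach a useful part of the region around each cannula. It competes with roughly 1–2 mM tissue glucose, so an infusate of tens of millimolar or more should remain effective after about tenfold dilution. Its phosphorylated product stays trapped in cells for hours, comfortably outlasting a 30-minute session. Partial coverage could leave some benefit, but would be unlikely to erase the group difference at an effective dose.

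Movement could also matter, since genotype, surgery and stimulation can all change exploration. However, these two groups share all three, along with about twenty infusions, and differ only in the drug. Your ratio also cancels general changes in activity: 13 of 20 seconds and 26 of 40 seconds both give 0.65. To mislead you, the drug would have to cut exploration to a few seconds, making the ratio unstable or leaving the objects poorly learned. That is unlikely with a small local dose, particularly if training falls a day or more after the last infusion, and your total exploration times will reveal it.

On your supposition, the saline-infused, stimulated mice should show the stronger novel-object preference at 24 hours. As rough estimates, expect 0.60–0.70, close to stimulation alone and approaching wild-type, against 0.50–0.55 with 2-deoxyglucose, close to chance and to untreated 5×FAD mice. The inhibitor-only group will help show whether the drug worsens performance by itself, although it can reveal little if untreated mice are already at chance.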